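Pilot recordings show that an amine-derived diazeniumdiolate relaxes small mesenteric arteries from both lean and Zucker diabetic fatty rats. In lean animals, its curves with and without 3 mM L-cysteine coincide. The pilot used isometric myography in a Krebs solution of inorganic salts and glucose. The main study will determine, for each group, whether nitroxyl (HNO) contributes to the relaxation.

The pilot will be reported as inconclusive, together with its buffer composition. In the absence of a chelator, cysteine can spare even an established HNO donor in healthy arteries, despite a brief incubation. Because EDTA restores sensitivity, the primary analysis will use only curves obtained with it, starting at 26 µM.

Each group will supply full curves for the compound and Angeli's salt, with and without five minutes of 3 mM cysteine pretreatment. A working control in diabetic rats will not validate lean rats.

The outcomes will be ΔpEC50, defined as control minus cysteine, and the change in maximal relaxation, each with a confidence interval. Fold shifts will be derived as 10^ΔpEC50. Inhibition will mean either lower potency or a lower maximum.

Inhibition of both agents will be considered supportive of HNO, though not definitive, given that cysteine also affects sulfide donors. Inhibition confined to Angeli's salt will weigh against extracellular HNO, and none at all will denote assay failure.

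Nitric oxide will be examined separately with hydroxocobalamin (100 µM, 15 minutes), checked against DEA/NO.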